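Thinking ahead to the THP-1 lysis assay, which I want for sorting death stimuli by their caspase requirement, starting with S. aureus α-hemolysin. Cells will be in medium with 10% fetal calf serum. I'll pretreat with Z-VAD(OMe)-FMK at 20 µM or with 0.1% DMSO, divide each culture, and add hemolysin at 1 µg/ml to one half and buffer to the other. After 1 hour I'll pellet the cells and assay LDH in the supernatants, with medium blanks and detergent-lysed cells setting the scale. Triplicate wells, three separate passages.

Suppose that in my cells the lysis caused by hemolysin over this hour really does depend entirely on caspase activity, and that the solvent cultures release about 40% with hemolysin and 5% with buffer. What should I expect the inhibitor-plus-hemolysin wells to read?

I should expect about 5% release, close to the inhibitor-plus-buffer wells and perhaps a few points higher if inhibition is incomplete.

Hemolysin adds 35 percentage points to the 5% background, and by assumption all of that needs caspase activity. Z-VAD(OMe)-FMK enters cells, is de-esterified and irreversibly inhibits a broad range of caspases, including caspase-1. Pretreatment at 20 µM is a normal working condition, and the inhibitor stays in the medium when I divide the cultures. Toxin pores will still form, but they are far too narrow to pass LDH, which escapes only when the cell ruptures.

Could blocking caspases divert the cells into necroptosis and restore the signal? That generally needs a suitable trigger and several hours, so it is unlikely to contribute much in this one-hour exposure. Serum LDH is removed by the medium blanks, and DMSO is accounted for by the solvent cultures.

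For each passage I'll subtract the matching buffer value, expecting hemolysin-specific release to fall from 35 points to near zero.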